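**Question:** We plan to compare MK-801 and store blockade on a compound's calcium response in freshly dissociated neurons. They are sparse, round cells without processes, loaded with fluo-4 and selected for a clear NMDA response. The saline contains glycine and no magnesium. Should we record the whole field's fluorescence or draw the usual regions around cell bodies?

**Best answer:** People will ask about magnesium silencing the receptors, but your saline has none.

More interesting is that both drugs would be assessed in one place, so anything happening outside it could fool both tests. Fly geneticists meet this when two constructs give the same misleading result because they carry the same interfering enhancer fragment. In branched cultures, somata can look wholly store-dependent and insensitive to MK-801 despite substantial NMDA receptor influx, probably in neurites. Those cultures call for neurite and whole-field measurements, several concentrations and an influx assay.

For your regions to omit a compartment, however, there must be one to omit. Your cells have no processes, so each outline contains the entire neuron, and you're selecting cells in which it detects NMDA responses. The whole field would mostly add background. Draw the usual regions and compare the blockers there.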